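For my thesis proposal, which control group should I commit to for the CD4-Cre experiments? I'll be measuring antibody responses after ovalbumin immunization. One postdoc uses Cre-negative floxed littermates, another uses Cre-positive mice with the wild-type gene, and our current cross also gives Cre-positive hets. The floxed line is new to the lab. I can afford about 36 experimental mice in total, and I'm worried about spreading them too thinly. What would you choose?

I'd commit to Cre-negative flox/flox littermates as the primary control. They share the knockouts' mother, cage and floxed allele, so the groups differ only in Cre. Breeding Cre-positive flox/flox to Cre-negative flox/flox gives both groups in equal numbers.

I would spend the 36 mice this way:

1. Use 12 knockouts and 12 littermate controls for the main comparison, split across two independent immunizations and balanced for sex. That gives about 80% power for a difference of 1.2 standard deviations in log titre.

2. Use six Cre-positive and six Cre-negative littermates, all wild-type for your gene, from a separate cross. This checks for a large effect of Cre itself, although it won't exclude a subtle one.

Leave out the hets unless gene dosage is part of your question, since a partial phenotype makes them ambiguous controls. Cre-positive wild-type mice would become the better primary control if your check shows that Cre alters the response.

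Since the line is new, compare protein in T cells from spare Cre-negative flox/flox and wild-type mice before breeding the cohort, activating the cells if the protein is inducible. Most floxed alleles are fine, but an insertion can disrupt the gene without Cre, leaving your controls deficient and masking the effect. Reduced expression calls for wild-type controls throughout, and absent expression for another allele.

Before immunizing, confirm deletion in sorted T cells from spare mice, remembering that CD4-Cre also deletes in CD8 cells. Take a pre-immune bleed and serial samples from each mouse to get a time course without extra groups.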